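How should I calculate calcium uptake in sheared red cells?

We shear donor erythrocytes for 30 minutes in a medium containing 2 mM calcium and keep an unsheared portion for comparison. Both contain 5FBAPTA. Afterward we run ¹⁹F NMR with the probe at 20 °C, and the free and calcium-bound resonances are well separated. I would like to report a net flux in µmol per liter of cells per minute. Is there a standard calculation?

Wash and lyse the cells, run the lysate at 37 °C, and add the broad resonance around 7.3 ppm to your calcium-bound signal.

That resonance is attributed to chelator holding calcium while also bound to a protein, most likely hemoglobin. At your probe temperature it is too wide to distinguish from the baseline, and even warm intact cells show it poorly. It carries something like a third of the chelated calcium, so using your two resonances alone will understate the flux.

For your next preparation, do the following.

1. Gas the cells with carbon monoxide so that their hemoglobin is diamagnetic. Allow 100 minutes at 37 °C for loading, using about 4 mmol of ester per liter of cells.
2. Reserve a time-zero aliquot, then run the sheared and resting portions at your usual experimental temperature.
3. Clear away any gel and rinse the cells in calcium-free saline. This removes escaped chelator, which resonates near 5.5 ppm, and your 2 mM calcium, which would look like uptake after lysis.
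4. Lyse by freeze-thawing. This can double your signal-to-noise ratio.
5. Acquire at 37 °C with full relaxation between scans. Fit F at 0 ppm, B at 5.8 ppm and P at 7–7.5 ppm. Watch the automatic baseline routine, which may erase P.
6. Add a known quantity of 5FBAPTA potassium salt to calibrate total chelator, C, in µmol per liter of cells.
7. Compute f = (B + P)/(F + B + P). Your flux is the final f × C minus the initial f × C, divided by 30 minutes. Compare it with the resting value, remembering that both exclude calcium the cells have exported.

Don't just multiply your old numbers by a constant, because the assignment is inferred and the size of P is uncertain. Verify that the three peaks add up to your load and that P increases with calcium plus ionophore. Label your existing bound fractions as probable lower bounds.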